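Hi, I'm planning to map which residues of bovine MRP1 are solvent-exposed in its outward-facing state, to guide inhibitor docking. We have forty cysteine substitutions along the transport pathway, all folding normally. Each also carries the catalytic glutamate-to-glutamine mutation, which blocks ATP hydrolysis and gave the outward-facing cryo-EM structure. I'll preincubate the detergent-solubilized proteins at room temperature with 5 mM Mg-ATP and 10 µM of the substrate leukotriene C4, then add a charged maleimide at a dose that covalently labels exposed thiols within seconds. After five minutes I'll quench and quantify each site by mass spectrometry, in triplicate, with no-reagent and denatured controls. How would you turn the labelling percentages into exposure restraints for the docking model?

The tempting conversion is to call high labelling exposed and low labelling buried, so let's see whether a percentage here would really describe the outward-facing state.

Could something consume the maleimide? Leukotriene C4 contains glutathione, but its sulfur is tied up in a thioether, so it won't. It could shield pocket residues, although I know MRP1's outward-facing conformation binds it weakly, which makes that a lesser concern. ATP depletion is implausible at 5 mM with hydrolysis blocked, and site-resolved mass spectrometry should distinguish native cysteines from yours.

What about the mutation? It stops hydrolysis, but it doesn't fasten the nucleotide-binding domains together. ATP is still bound noncovalently, so the domains can separate and the transporter can visit inward-facing states before closing again. A cryo-EM structure shows a well-populated conformation without saying how long each molecule stays there.

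That matters because the maleimide keeps a permanent record of every visit. Suppose an exposed thiol reacts with a two-second time constant, and the protein spends just 5% of its time facing inward. With reasonably frequent exchange, a site exposed only in that state gets fifteen seconds of exposure during your five minutes and labels almost completely. It would look just like a true outward-facing site, with tight triplicates and perfect controls. Attached charges might also hinder reclosure and compound the error.

I don't know the reopening rate in your detergent, so this is a risk, but I think it a likely one at room temperature. Your sites line the very pathway whose accessibility alternates, so you could end up docking into a cavity assembled from two incompatible conformations.

I therefore wouldn't turn the five-minute percentages into restraints. Replace that endpoint with a rapidly quenched time course, from roughly a tenth of a second to thirty seconds, and fit rates and amplitudes relative to the denatured samples. Give soft exposure restraints only to sites where most of the population labels in the initial fast phase, and leave slow or late-labelling sites unrestrained.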